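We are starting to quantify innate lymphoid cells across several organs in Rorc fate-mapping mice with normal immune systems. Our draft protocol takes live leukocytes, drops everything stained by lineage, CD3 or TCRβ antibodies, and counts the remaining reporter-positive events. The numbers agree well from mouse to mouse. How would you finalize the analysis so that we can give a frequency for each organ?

Counting whatever is reporter-positive after CD3 and TCRβ exclusion is common practice, but it can overstate ILCs about twofold to fivefold. The far more numerous αβ T cells are also labeled, and some lose both surface markers together. This can happen equally in every mouse, so agreement between animals does not establish purity.

Add CD5, which remains bright on these T cells, and give it a dedicated channel. Draw your existing gate on live CD45-positive singlets, then display CD5 inside it. Place the cutoff using a fluorescence-minus-one tube and the sample's own T cells, and count only events on the negative side. For each organ of each mouse, record the CD5-positive fraction, f, and calculate corrected frequency = apparent frequency × (1 − f). Include that plot in your report.

The size of the error rests on little evidence and varies with tissue and panel. For any new organ, particularly small intestine, check by sorting both fractions and comparing Trac and Trdc transcripts with αβ T cell, γδ T cell and non-T-cell controls.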